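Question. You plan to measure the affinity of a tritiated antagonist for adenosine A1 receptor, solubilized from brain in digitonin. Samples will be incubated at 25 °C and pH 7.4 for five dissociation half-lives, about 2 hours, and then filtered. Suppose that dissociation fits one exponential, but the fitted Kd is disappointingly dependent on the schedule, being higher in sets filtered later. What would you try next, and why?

Model answer. The design takes a simple off-rate as proof that nothing slower is happening. But dissociation reports only on the complexes present when it is measured. A population of sites can meanwhile be redistributing between states, so that binding first approaches one level and later relaxes toward another.

A Kd that climbs with time would fit such relaxation. Blaming damage and filtering sooner would then give a reproducible but falsely high affinity. For A1 this is a hypothesis. The precedent is M2 muscarinic receptor from Sf9 cells in digitonin, where N-methylscopolamine binding at 30 °C overshoots at about 20 minutes, probably through a slow loss of affinity, and is constant from 9 to 21 hours. A 3-hour incubation overestimates binding there, and about 15 hours is appropriate.

I would next find out where the change ends. Using concentrations below, near and above Kd, I would sample repeatedly in the first hour and at intervals to at least 21 hours. Unbroken loss would point to inactivation, whereas a lasting nonzero level would favor redistribution. Because the death of a fragile subpopulation could also leave a plateau, I would add saturating radioligand late. Weakened sites should fill again, and dead ones should not. If the results support redistribution, I would repeat the saturation experiment at a time when binding is steady at all three concentrations.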